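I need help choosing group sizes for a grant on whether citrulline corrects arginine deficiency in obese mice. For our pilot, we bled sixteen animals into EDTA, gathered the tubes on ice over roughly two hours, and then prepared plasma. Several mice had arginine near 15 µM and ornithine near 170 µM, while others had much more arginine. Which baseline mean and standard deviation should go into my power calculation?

Take neither from this pilot, because the apparent deficiency may have developed in the tubes. Two hours on ice can leave mouse plasma arginine under 20 µM and ornithine over 150 µM, even after clean draws. Arginase is the likely cause. Samples shift unevenly, distorting both mean and variance, so no fixed correction will work.

Repeat the pilot, spinning every sample immediately and quick-freezing the plasma for −80°C storage. Evidence for this artifact is limited, so also hold portions of several draws for comparison. Calculate group sizes from the promptly separated samples.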